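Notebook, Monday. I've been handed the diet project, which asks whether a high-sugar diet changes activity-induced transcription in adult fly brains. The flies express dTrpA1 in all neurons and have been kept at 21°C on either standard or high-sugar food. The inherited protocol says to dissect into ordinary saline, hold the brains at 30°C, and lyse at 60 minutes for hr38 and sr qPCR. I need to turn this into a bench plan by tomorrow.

These measurements arise because firing switches on transcription, and lysis captures whatever mRNA has built up by then. The right interval depends on the stimulus. With high KCl, fly brains respond slowly, so an hour yields weak markers and mostly stress genes, and I would wait about 90 minutes. Here the bath is ordinary saline and warmth opens dTrpA1. Thermogenetic firing gives a clear response within an hour, including in dissected brains, so I'll use the 60 minutes as written.

1. I'll prepare four independent pools per diet and condition, alternating diets during dissection and keeping the saline at 21°C so that the channel stays closed.
2. I'll lyse one set immediately to record each diet's starting expression.
3. I'll move the stimulated set to 30°C and leave a matched set at 21°C. Comparing only with fresh tissue would mix up firing with time spent in the dish.
4. I'll put brains lacking dTrpA1 through both temperatures as well, because warming can change transcription by itself.
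5. I'll stagger the starts and lyse each incubated pool at its own 60-minute mark.
6. I'll extract RNA, treat it with DNase, and reverse-transcribe equal amounts. Then I'll measure hr38, sr and a reference gene, checking that the reference is stable across diets and temperatures.
7. I'll calculate ΔCt as marker minus reference. The cool sample's ΔCt minus the warm sample's ΔCt gives log2 induction, assuming the product doubles each cycle.
8. I'll confirm that the hr38 shift on standard food exceeds both replicate scatter and the shift from warming alone. Then I'll test whether induction differs between diets.

Any conclusion will apply to the whole brain, since particular cell types may not induce these markers. I'll reserve the heat block for tomorrow morning.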